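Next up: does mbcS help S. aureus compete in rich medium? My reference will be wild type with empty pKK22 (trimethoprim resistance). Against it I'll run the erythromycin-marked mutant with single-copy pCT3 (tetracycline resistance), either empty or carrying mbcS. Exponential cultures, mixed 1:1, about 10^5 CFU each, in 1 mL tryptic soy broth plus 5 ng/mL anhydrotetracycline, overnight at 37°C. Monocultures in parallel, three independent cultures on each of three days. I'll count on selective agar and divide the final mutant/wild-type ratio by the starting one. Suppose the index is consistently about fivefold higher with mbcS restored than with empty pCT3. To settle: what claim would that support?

The competitors differ in plasmid and resistance markers, and these could shift either index away from one. The fivefold result, however, compares two strains with the same erythromycin marker, pCT3 backbone and inducer exposure, each against the same reference. Those costs divide out. They would confound a claim based only on mutant versus wild type, but cannot readily explain the difference between the two pCT3 strains.

If the conclusion were wrong despite normal-looking controls, one place to look would be the final plating. The starting ratio corrects for constant differences in recovery, but would miss a defect that appears only after overnight growth. Since MbcS helps supply branched-chain fatty acid precursors, an altered membrane could conceivably make stationary cells recover poorly on antibiotic. To explain the whole effect, about 80% of viable empty-vector cells would have to go uncounted relative to complemented cells. That is unlikely with the main precursor pathway intact, and plating the overnight monocultures with and without antibiotic would largely settle it.

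The other unseen step is expression. An induced plasmid copy need not match the native promoter's output in rich medium, even at single copy. This could change the size of the benefit, so fivefold should not be taken as the exact contribution of the chromosomal gene. The benefit would nevertheless be caused by mbcS.

The result would therefore support the claim that restoring mbcS expression improves the mutant's competitive fitness against wild type in tryptic soy broth under these induction conditions. Growth from about 2 × 10^5 to a few billion cells takes roughly 14 generations, so fivefold amounts to about 2.3 extra net doublings, whether through lag, growth or survival. A similar gap in the monocultures would indicate a general growth or survival benefit, while similar monoculture yields would indicate an advantage revealed by competition.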